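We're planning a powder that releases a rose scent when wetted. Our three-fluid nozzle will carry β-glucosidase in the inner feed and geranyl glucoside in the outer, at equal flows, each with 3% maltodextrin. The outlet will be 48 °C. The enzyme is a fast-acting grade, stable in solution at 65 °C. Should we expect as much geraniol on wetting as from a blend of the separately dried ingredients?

Thermal inactivation would be most people's first thought, but your outlet is well below a temperature this enzyme tolerates.

I would look instead at where the water lingers. The heart of a droplet remains liquid after its skin has hardened, and small solutes can travel there far faster than proteins can leave. An enzyme that starts there may spend part of its substrate before reaching the collector.

Your glucoside could be cleaved in this way, letting geraniol escape early, so I suspect you'll get less than from the blend and be tempted to fault the enzyme grade. With alliinase and alliin, the enzyme-inside layout cuts yield by more than a fifth, probably for this reason. That number can't be carried over to your pair.

Make your first batch with glucoside inside and β-glucosidase outside, and a second as originally planned, holding everything else constant. You need both, because tolerance of heat doesn't guarantee tolerance of the droplet surface. Store them sealed and dry, then compare their release with the blend at matching loadings. If early cleavage is the problem, the enzyme-outside batch should come closer to the blend, and fresh enzyme should fail to restore the other. In that case, adopt the enzyme-outside layout.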